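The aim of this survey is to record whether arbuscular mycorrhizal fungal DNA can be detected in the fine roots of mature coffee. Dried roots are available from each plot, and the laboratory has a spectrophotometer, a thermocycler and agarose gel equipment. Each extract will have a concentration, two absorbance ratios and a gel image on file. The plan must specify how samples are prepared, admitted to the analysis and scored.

Extracts will be admitted on amplification, with no absorbance cutoff. Soil-kit extracts can amplify with A260/280 near 1.1 and A260/230 near 0.3, because compounds that absorb ultraviolet light need not inhibit polymerase once diluted. A cutoff would discard these while favouring CTAB extracts that can look slightly cleaner yet fail.

1. We will grind about 250 mg of roots in liquid nitrogen and use a bead-beating column kit with an inhibitor-removal filter, adding buffer if the tissue soaks it up.
2. We will record ratios for reference. Neither low values nor diffuse genomic DNA on a gel will trigger replacement.
3. Each extract will be diluted to a nominal 20 ng/µL, by a factor equal to its reading divided by 20. The true concentration will probably be lower, which a short, multicopy target tolerates.
4. Each 25 µL Taq reaction will contain 2 µL of this dilution and 1 µM each of AMV4.5NF and AMDGR. We will run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
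5. A distinct band near 300 bp will count as positive if the no-template control is blank. Faint, much smaller products will be treated as probable primer dimers.
6. Negative extracts will be retested with more and less template, and with added amplifiable DNA. If that spike amplifies alone but fails in the extract, we will infer inhibition. If it amplifies in both, insufficient target is more likely.
7. Representative bands will be sequenced to confirm their identity.

Predigestion with proteinase K and β-mercaptoethanol will be reserved for uses requiring purity. It roughly doubles extraction time and improves ratios, without a demonstrated gain in detection.

Evidence for this approach is narrow, so we will try a few extracts first. We will not assume that it extends to weakly colonised roots, quantitative PCR, long amplicons or community sequencing.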